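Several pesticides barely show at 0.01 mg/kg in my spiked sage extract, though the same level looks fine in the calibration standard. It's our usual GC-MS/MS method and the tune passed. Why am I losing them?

Most likely the sage matrix is hiding them. Its terpenes and resins survive ordinary cleanup and can suppress the signal where they elute, or push peaks out of narrow MRM windows. A tune and a clean standard won't reveal either problem. The other main possibilities are losses during preparation and an inlet fouled by the extracts.

To separate these, spike a finished blank sage extract in the vial at the concentration expected for full recovery. Inject your standard, that vial, your original spike and the standard again. Check the dilution arithmetic first: with 2 g of sage in 10 mL, 0.01 mg/kg is only 2 ng/mL.

If both sage vials are poor but the standard holds, it's the matrix. Widen the windows and run a full scan to look for large peaks at the affected times. Try other transitions if the background is high. Then dilute a higher spike fivefold, and if the response per unit concentration improves, you need less matrix on the column. Dilute routinely if sensitivity allows, or freeze out the extract and clean it with about 50 mg PSA, 50 mg C18 and 150 mg magnesium sulfate per mL.

If only the original spike is poor, they are being lost before injection. Graphitised carbon retains planar compounds such as hexachlorobenzene and chlorothalonil, so use less. PSA promotes breakdown of captan, folpet and chlorothalonil, so keep contact short and acidify promptly with 10 µL of 5% formic acid in acetonitrile per mL. Evaporating to dryness loses volatiles such as dichlorvos.

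If the final standard has also dropped or tails, replace the liner and trim 20 to 30 cm from the column. Analyte protectants in every vial usually help with active sites. In herbal extracts, though, gulonolactone may lower the response of paraoxon-methyl and fenchlorphos oxon, so if you measure those, check them with and without it.

Once the peaks are back, calibrate in blank sage extract. For any that remain weak, try cartridge SPE cleanup or LC-MS/MS where suitable, or validate a higher reporting limit.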